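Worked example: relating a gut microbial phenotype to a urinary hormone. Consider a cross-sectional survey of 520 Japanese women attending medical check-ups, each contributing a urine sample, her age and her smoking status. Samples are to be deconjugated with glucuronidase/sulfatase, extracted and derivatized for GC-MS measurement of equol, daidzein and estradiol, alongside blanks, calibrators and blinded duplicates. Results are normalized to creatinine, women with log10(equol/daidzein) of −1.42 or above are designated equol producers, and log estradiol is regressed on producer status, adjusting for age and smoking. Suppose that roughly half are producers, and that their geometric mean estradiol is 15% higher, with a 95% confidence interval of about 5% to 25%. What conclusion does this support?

Start with what you would see if producers and non-producers had identical estradiol. Urinary equol can exceed estradiol a thousandfold, so even slight cross-talk could create a 15% difference. That would be a concern with an immunoassay, but GC-MS distinguishes these compounds by retention time and mass. Their usual trimethylsilyl derivatives, for example, have molecular ions at 386 and 416. With no true difference, you should get a ratio near one.

You might also miss producers who had eaten little soy. However, the equol-to-daidzein ratio largely cancels intake, and habitual soy consumption in Japan should leave most women with measurable daidzein. Finding half to be producers fits that population and argues against extensive misclassification. A few missed producers would most likely shrink the difference slightly. To manufacture it, they would need to be numerous and have distinctly low estradiol.

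Cycle phase and menopause affect estradiol far more than 15%, and age captures menopause only partly. Their random variation is already reflected in your interval. Bias requires a systematic imbalance between producers and non-producers of the same age, which nothing here indicates, although a survey cannot exclude it.

You can conclude that equol producers in this population have modestly higher creatinine-normalized total urinary estradiol, by about 15% (roughly 5% to 25%), after adjustment for age and smoking. This is an association with urinary excretion, and it does not establish that equol or the bacteria making it raise circulating estradiol.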